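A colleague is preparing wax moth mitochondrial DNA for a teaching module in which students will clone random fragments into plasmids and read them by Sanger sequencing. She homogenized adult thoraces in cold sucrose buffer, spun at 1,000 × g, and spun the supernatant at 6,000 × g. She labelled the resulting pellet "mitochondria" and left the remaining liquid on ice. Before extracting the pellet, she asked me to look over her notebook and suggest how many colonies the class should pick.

The tube left on ice is probably the valuable one. Moth thorax homogenate still carries considerable nuclear DNA after 1,000 × g, and this sediments at 6,000 × g. The labelled pellet is therefore unlikely to improve on total DNA. Random cloning samples whatever is present, so nearly every insert would be nuclear.

She should spin the leftover liquid at 13,000 × g for 10 minutes at 4 °C and extract that pellet. She should then compare both pellets with unfractionated thorax by qPCR. Taking ΔCt as a single-copy nuclear gene's Ct minus a mitochondrial gene's Ct, enrichment equals 2^(ΔCt of pellet − ΔCt of thorax).

These forces have support from just one species. To tune them, she can divide fresh cleared homogenate among 2,000, 4,000, 6,000 and 8,000 × g, take each supernatant to 13,000 × g, and keep the condition with the best final ratio and enough DNA to clone. Most inserts may still be non-mitochondrial, so a trial batch of clones should decide how many colonies to pick.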